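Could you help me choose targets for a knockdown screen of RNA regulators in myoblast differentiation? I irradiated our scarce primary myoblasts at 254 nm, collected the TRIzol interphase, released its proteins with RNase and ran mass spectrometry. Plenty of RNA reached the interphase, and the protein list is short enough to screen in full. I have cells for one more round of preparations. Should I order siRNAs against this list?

Rebuild the list before ordering, because it probably omits many binders. UV appears to link few bound proteins, yet a few links suffice to move RNA into the interphase. Fix the remaining cells in 0.1% formaldehyde for 10 minutes, quench with 125 mM glycine for 5 minutes, and extract as before. Expect much more protein. The evidence comes from a few markers in HEK293T cells, so first blot a pilot for RNase-dependent hnRNP C recovery and exclusion of actin and histone H3. Screen the new candidates, then use UV to test important hits for direct binding, since formaldehyde also retains indirect partners.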